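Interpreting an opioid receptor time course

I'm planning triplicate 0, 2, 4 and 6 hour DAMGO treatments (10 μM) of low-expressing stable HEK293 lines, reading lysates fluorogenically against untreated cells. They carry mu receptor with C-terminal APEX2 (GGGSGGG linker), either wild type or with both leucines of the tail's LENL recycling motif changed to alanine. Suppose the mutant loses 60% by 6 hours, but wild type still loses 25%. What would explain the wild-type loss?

The wild-type loss is most likely ordinary lysosomal downregulation, because recycling is efficient but incomplete. Saturating DAMGO drives repeated rounds of internalisation over 6 hours. On each pass through endosomes, most receptors return to the surface, but a few go to lysosomes, where APEX2 activity is lost. As a rough illustration, losing 5% per pass over six passes removes about a quarter.

Could APEX2 be obstructing the nearby LENL motif? If it blocked the motif, wild type should behave much like the mutant. Instead, with the same tag and linker, changing two leucines raises the loss from 25% to 60%, so the motif is clearly working in the fusion. A small tag effect on the exact percentage is possible, but none is needed to explain the loss.

Assuming roughly first-order decline, your values correspond to net losses of about 5% per hour for wild type and 15% for the mutant. LENL thus slows degradation about threefold without preventing it.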